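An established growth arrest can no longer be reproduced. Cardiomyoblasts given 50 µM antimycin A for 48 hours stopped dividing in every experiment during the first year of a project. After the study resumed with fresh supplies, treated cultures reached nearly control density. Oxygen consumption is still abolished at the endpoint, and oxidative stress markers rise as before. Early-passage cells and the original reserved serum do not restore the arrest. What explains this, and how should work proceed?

The likeliest explanation is a new antimycin lot. Antimycin is a fermentation mixture, and 50 µM far exceeds what blocks respiration. One lot can arrest H9c2 cells while others barely slow them, despite similar oxidative stress. Why is uncertain, but off-target activity is plausible.

Also compare the old and new medium formulations. Pyruvate lets cells regenerate NAD+ and make aspartate without respiring. Added uridine or higher glucose could also help.

Test any remaining old antimycin beside two other lots, covering two suppliers, with vehicle and myxothiazol controls. Titrate against oxygen consumption, and measure counts and EdU at 48 hours. If only the old lot arrests, complex III inhibition alone doesn't explain your original result. Report each lot separately.

If the lots agree or the medium changed, repeat in pyruvate-free medium, adding nothing, 1 mM pyruvate, 50 µg/mL uridine or both. If arrest returns and supplementation relieves it, specify that medium and report the arrest as nutrient dependent. If cells grow regardless, try dialysed serum. Continue with the lowest dose that abolishes respiration.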